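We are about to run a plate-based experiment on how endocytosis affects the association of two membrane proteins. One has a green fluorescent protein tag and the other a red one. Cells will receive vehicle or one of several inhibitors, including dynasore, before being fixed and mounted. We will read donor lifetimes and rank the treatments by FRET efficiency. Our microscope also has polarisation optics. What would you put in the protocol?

Dynasore stands out on your list because it fluoresces in both your channels. It can persist despite fixation, permeabilisation, borohydride and rinses, filling the mountant with short-lived emission that could top your ranking. Treatment-matched donor references will not remove the error, since dim or quenched cells take a larger share of their photons from the drug.

Qualify every compound beforehand, as the evidence is narrow and your conditions may differ. Fully process cell-free, untransfected and donor-only wells with compound or vehicle. Check both raw channels for haze and the donor-only wells for shortened lifetimes.

Estimate the drug's share, f, as added counts in untransfected cells over total counts in expressing cells. Predict the lifetime as (1 − f)τcell + fτdrug, and replace any compound whose bias is not well below your expected effect.

For those that pass, confirm the uptake block and calculate efficiency against same-row donor-only wells. Then measure acceptor anisotropy with polarised donor excitation. Distrust any hit whose anisotropy climbs as its lifetime falls.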